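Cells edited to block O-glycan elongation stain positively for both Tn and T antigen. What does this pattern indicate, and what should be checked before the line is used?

Most often, this pattern means the culture is a mixture of edited Tn-positive cells and cells that still make T antigen. Alternatively, the block is partial within each cell, because of an in-frame or unedited allele, or residual T-synthase activity after COSMC knockout. In some human lines, the related chaperone COSMC2 appears to sustain a little T synthesis even with every COSMC allele disrupted. Background staining and bound serum glycoproteins can also give a weak T signal.

Check the target first. Losing C1GALT1 should remove all T and losing COSMC all or most, whereas T is expected after blocking a later step, such as core 2 branching.

The most useful test is two-colour flow cytometry with VVA for Tn and PNA for T, after neuraminidase to expose sialylated forms. Include parental cells, a known C1GALT1 knockout if available, and competition with GalNAc for VVA and galactose for PNA, at 100 to 200 mM.

Two populations indicate a mixture, so sort or clone the VVA-bright, PNA-negative cells. One double-positive population suggests a partial block, so sequence every allele and, if editing is incomplete, choose another clone. If a complete COSMC knockout stays weakly positive, report T as strongly reduced, or target C1GALT1 directly if you need it absent. Signal that resists competition is nonspecific and calls for less lectin, while signal that fades in serum-free culture probably came from the medium. O-glycan mass spectrometry can settle unclear cases.

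Before using the line, confirm that staining is stable over several passages and that re-expressing the gene restores the parental pattern, then freeze early stocks.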